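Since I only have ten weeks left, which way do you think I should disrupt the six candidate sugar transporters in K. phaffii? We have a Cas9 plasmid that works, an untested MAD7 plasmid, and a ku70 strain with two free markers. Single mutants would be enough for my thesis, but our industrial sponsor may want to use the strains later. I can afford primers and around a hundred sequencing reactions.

I'd use your working Cas9 plasmid to make frameshifts in the wild-type strain. End joining does the job without donors, so six single mutants should fit into four or five weeks, leaving time for phenotyping. Troubleshooting MAD7 could swallow that margin.

Design two guides per gene in the first third of the coding sequence, checking that they don't match the related transporters. Transform all twelve separately, restreak, and sequence four colonies each. That takes 48 reactions, plus twelve for the plasmids, leaving forty for repeats and confirmation. Keep two independent frameshifts per gene, ideally from different guides, and cure the plasmid with two or three nonselective passages. Recover the mutants on glycerol, so that poor sugar uptake doesn't count against them.

If a gene resists, or ku70 is your only host, replace the coding sequence with a marker flanked by about 1 kb of homology each side, built by overlap PCR. Check both junctions and loss of the gene, and compare phenotypes with the ku70 parent. Cas9 without a donor gives few useful survivors in that strain.

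Ask the sponsor now about licensing, since commercial use of Cas9-made strains may need it. They'll probably want only one or two mutants, which can be remade later in their production host by marker replacement or MAD7, after checking its terms. Pilot your MAD7 plasmid before offering it, since human-codon MAD7 usually edits poorly in K. phaffii with an SV40 nuclear localisation signal and better with the host's Set7 signal.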